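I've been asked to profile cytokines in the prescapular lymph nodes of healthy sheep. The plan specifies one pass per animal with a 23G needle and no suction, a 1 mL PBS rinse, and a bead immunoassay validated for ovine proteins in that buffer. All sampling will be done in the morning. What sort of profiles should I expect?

Antibody recognition is the usual worry with sheep, but this panel is already validated for them. What holds my attention is the ratio of sample to diluent: an uncontrolled droplet goes into a whole milliliter. With that arrangement, every signal rises or falls with the size of the droplet, and the weak ones drop out first. If a single puncture yields little fluid, I should expect sparse, erratic profiles, which I might misread as quiet nodes or differences between animals.

In healthy human neck nodes, the first flush of a second pass seems richer and steadier than that of the first, and blood carryover doesn't account for the signal. Perhaps the initial puncture frees fluid. The evidence is slim even there, so for sheep this is only a suspicion.

I'll pilot two passes into the same node with fresh needles, keeping each first 1 mL flush separate, red or not. Each animal will also supply blood in an identical needle, rinsed the same way. Using one detection threshold, I'll compare the passes on overall abundance, correlation between animals, and the number of cytokines absent from matched blood. If the advantage carries over, the second pass should lead on these, and I'll use it for the flock.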